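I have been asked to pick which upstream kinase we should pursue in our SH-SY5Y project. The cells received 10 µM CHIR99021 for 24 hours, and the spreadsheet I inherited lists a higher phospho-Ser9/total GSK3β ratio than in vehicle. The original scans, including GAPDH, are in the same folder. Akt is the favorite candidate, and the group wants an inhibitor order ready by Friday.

Before choosing a kinase, I need to know whether there is extra phosphoprotein to explain. Under these conditions CHIR99021 can deplete GSK3β as well as inhibit it, and a smaller denominator alone raises the ratio. I will divide the phospho and total bands separately by GAPDH, then express each relative to vehicle. Weaker total GSK3β will not disqualify a lane. If total falls while phospho holds steady, the ratio alone cannot justify pursuing Akt. If phospho itself rises reproducibly, I have a better reason to look upstream.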